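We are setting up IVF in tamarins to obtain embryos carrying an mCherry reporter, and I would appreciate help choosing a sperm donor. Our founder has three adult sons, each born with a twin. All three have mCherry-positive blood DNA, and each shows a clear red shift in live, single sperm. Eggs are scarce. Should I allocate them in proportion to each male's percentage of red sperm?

Hold the eggs until you have genotyped the donors. Tamarin twins, like marmoset twins, exchange blood stem cells in the womb, so those blood bands could come from siblings. In marmosets, a non-carrier can also show considerable sperm fluorescence with no detectable transgene in sperm DNA. Support for that is sparse, and it may not extend to tamarins, but the following work will check your animals directly.

Start skin fibroblast cultures now. Freeze, thaw and regrow them for five days or more to deplete blood-derived cells, verifying the treatment by the absence of SRY in cultures from a female with a male twin. Test the fibroblasts and each male's sperm by mCherry PCR, with a host gene and known positive and negative DNA.

Give eggs only to males positive in both materials. Repeat faint or inconsistent results on purified sperm, since seminal immune cells can contribute DNA.

For confirmed sons, expect a fraction 1 − 0.5^n of embryos to carry the reporter, where n counts unlinked, hemizygous insertions. Choose among them on ordinary semen quality, leaving redness aside.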